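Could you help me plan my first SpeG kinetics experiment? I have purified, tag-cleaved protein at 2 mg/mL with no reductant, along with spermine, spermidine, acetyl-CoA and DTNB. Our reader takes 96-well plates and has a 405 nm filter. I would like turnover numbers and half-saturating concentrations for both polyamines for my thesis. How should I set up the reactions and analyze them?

Your most important choice is to keep SpeG with its polyamine from the first dilution and start with acetyl-CoA. The substrate also binds an allosteric site, apparently priming the enzyme. Starting with enzyme diluted in plain buffer can cost about three orders of magnitude in apparent efficiency and make spermine curves sigmoidal.

1. Make a buffer of 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Omit albumin, since it can be acetylated.
2. Bring SpeG to 100 µg/mL in buffer with 4 mM test polyamine, and freeze aliquots at −80°C.
3. Prepare a 40× stock in buffer with 0.4 mM polyamine. Try 40 nM monomer for spermine or 100 nM for spermidine.
4. Dilute it twentyfold into buffer with twice each final polyamine concentration, reaching 1.5 mM final. Add the 10 µM carryover to your final concentrations.
5. Pre-incubate 50 µL per well. No duration is established, so extend it until rates level off.
6. Add 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0, and allow up to five minutes at 22°C. Primed enzyme can exhaust the low-substrate wells, so cut time or enzyme to approach 10% consumption.
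7. Quench with 100 µL of 6 M guanidine-HCl, then add 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read against matched enzyme-free blanks and thiol standards.
8. Fit v = Vmax·Sⁿ/(Kⁿ + Sⁿ), where S is polyamine concentration and K is half-saturation, and compare with n = 1. Divide Vmax by monomer concentration for turnover. Recheck handling if K is millimolar or spermine looks sigmoidal.

Priming is untested in most homologs, and other conditions may explain part of the benefit. Include an otherwise identical unprimed series, and state your order of addition in the thesis.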